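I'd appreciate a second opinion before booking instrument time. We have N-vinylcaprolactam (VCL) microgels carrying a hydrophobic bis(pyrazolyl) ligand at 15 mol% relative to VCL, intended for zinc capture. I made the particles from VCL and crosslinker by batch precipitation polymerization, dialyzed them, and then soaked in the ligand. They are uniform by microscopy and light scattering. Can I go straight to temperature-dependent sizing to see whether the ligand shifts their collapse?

You can book the instrument. Pyrazoles threaten VCL incorporation when they belong to a fast-reacting, short-spacer monomer that is present while the chains grow. The result can then be particles with almost no VCL. Your ligand went in after polymerization and dialysis, when the poly(VCL) network already existed, so it cannot have kept VCL out.

Prepare loaded and unloaded particles at the same low concentration in the same medium. Measure their hydrodynamic diameters from 20 to 50 °C in 2 °C increments, letting each reading stabilize and using the correct solvent viscosity at every temperature. Start colder if the loaded sample is already shrinking at the first points. Then cool both samples to check recovery.

Take the steepest part of each curve as its transition. The unloaded particles should collapse near 32 °C, and a difference larger than the scatter between repeat runs is the shift you want. If diameter and polydispersity climb together, suspect aggregation and rerun at a lower concentration. There is no reason to alter the synthesis.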